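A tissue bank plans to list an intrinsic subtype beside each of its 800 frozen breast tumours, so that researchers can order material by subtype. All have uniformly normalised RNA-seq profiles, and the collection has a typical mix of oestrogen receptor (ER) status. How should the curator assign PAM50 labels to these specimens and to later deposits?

A catalogue made in one pass contains labels decided by chance. Centring on another random ER-matched subset, however large the bank, flips nearly tied tumours, changing about 5% of calls.

Make preliminary calls by subtracting gene medians from 100 tumours, 60 ER-positive and 40 ER-negative, and choosing each tumour's best Spearman-correlated centroid. Then average each gene's original log2 values within each subtype across the whole bank. Average those means equally, omitting Normal-like if scarce. Subtract this steadier reference from the original values and reclassify. Catalogue these second calls, and save the reference for identically processed deposits.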